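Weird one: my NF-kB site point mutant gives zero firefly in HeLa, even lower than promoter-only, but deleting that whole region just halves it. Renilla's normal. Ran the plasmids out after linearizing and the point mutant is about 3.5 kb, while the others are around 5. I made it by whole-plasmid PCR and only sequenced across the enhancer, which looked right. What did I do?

You most likely picked a clone that lost about 1.5 kb during the whole-plasmid PCR, through mispriming or recombination after transformation. The origin and resistance gene must still work, so the missing piece probably includes luciferase (about 1.65 kb) or its promoter. That explains a signal below promoter-only with normal Renilla. This clone tells you nothing about the NF-kB site yet.

- Send it for whole-plasmid sequencing, along with the parent and deletion constructs. For an answer today, digest it beside the parent with enzymes flanking luciferase.
- The cleanest fix is to move the verified mutant enhancer into fresh backbone that hasn't been through PCR. If a cloning site is gone, amplify just the enhancer or order it as a fragment.
- If you still have the plate, it may be quicker to screen six to eight more colonies and fully sequence a 5 kb one.
- If you redo the PCR, use a high-fidelity polymerase, 1 to 10 ng template, about 30 seconds per kb and no more than 25 cycles, followed by DpnI.

Expect the real mutant to retain roughly half or more of its activity, given your deletion. Test it with and without TNF (10 ng/ml for about six hours), since NF-kB activity is low in resting HeLa.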